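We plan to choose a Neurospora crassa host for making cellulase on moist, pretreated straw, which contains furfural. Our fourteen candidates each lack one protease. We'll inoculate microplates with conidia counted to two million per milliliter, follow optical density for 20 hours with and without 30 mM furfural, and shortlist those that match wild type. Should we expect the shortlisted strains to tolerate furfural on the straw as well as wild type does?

Uneven inoculum is the usual worry with such curves, but counting the conidia takes care of that. I'd look instead at the distance between your test and your use, since less than a day of submerged growth will be vouching for days of growth across a surface.

Passing a test shows only that nothing was wrong in what it measured. When the candidates that pass get no other examination, any weakness outside its view travels forward with them.

So your shortlist may be sound, but the curves can't promise it. A Neurospora deletion can grow roughly 40% worse than wild type on furfural agar while showing no extra lag or inhibition in microplates. Nobody knows why, although early absorbance may mostly reflect germination and initial biomass. This is known for just two genes, neither a protease, so I can't give you odds. If it happens here, you'll overrate a host's tolerance.

Don't clear any candidate on optical density alone. Calibrate liquid and agar separately with wild type at 0, 15, 30 and 60 mM, then test all fourteen in both, at a moderate and a strong dose. Spot equal inocula on agar in three independent replicates beside wild type, and measure radii for several days, because 60 mM can stall even wild type for 40 hours. Score the delay apart from the later extension rate, and count germinated conidia at four and six hours in any strain that falls behind. Shortlist those that hold up in both formats, and recheck them on your straw.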